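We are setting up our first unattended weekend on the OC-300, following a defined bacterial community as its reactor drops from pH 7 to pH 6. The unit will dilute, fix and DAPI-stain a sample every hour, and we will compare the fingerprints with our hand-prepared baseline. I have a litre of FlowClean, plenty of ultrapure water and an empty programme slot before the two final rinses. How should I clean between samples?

Whatever goes in that slot will occupy the same spaces in which your next cells are incubated. Agents that loosen cells from walls can often damage them too, and a film that outlasts rinsing gets a fresh batch to work on every cycle.

Your hand-prepared baseline has no such exposure, so any damage would look like a departure from it, and you might blame the pH. FlowClean can produce such altered fingerprints when used neat or at 10%, probably because some of its protease and detergent survives both rinses.

Although the bottle is sold ready to use, make it up at 1%, with 5 mL in 495 mL of ultrapure water. Full strength barely outperforms water at clearing cells anyway. Programme the diluted wash to reach every port, chamber and tube that sees sample, along with the syringe and cytometer connection, and rinse that whole path twice.

Before the weekend, check that a fixed reference looks the same with this wash, with water alone and by hand. Then run about ten culture and blank pairs to measure carryover, expecting something like 1–4% and not 0.1%.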